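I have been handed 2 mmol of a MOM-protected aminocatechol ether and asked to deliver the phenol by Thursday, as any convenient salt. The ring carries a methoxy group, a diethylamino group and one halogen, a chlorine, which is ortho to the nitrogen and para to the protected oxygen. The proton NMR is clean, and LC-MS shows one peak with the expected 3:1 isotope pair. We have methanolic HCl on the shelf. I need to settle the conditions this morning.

An electron-rich halogenated ring going into acid makes me check which halogen I have. A bromine in this position would worry me. Acid can apparently protonate the carbon bearing it, allowing chloride to carry the bromine away and form a chlorinating mixture. The phenol then comes out mixed with debrominated and chlorinated material. For that substrate, I would generate HBr from acetyl bromide in methanol.

My compound is an aryl chloride, though, and the isotope pair agrees. There is no bromine to lose, chlorine is much harder to remove by that route, and HCl already matches the ring halogen. The bottle on the shelf is the right reagent.

I will dissolve the material in methanol, cool it in ice and add excess methanolic HCl, allowing for what the amine takes up. Then I will stir at room temperature until LC-MS shows that the starting material has gone, and evaporate. NMR should confirm loss of the MOM signals, and a chloride analysis will give me the salt composition for the label.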